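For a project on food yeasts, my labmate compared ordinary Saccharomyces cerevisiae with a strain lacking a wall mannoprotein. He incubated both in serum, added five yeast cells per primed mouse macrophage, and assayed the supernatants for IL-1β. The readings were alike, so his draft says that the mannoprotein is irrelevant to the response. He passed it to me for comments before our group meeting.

Count the yeast inside the macrophages for each strain, with and without serum coating, alongside IL-1β. An altered wall can increase ingestion, so a weaker stimulus may reach the cells in greater quantity and produce the same reading.

After a brief spin and about 30 minutes of contact, stain the yeast with one color, permeabilize the macrophages, and stain with another. Yeast carrying only the second color are internal. Plate the inocula to confirm equal input, and follow intracellular survival to the cytokine harvest, checking that external yeast of both strains are eliminated before plating lysates.

A difference in counts still needs a causal test, because yeast can signal from the surface and coating may itself lower release. Repeat all groups with and without cytochalasin D, confirming the block microscopically, or adjust inputs until internal loads match. Extra internal mutant suggests masking if blocking lowers release or matching reveals a deficit. If a verified block has no effect, he should not invoke ingestion.

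For now, his draft can claim only similar release at equal serum-coated input.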